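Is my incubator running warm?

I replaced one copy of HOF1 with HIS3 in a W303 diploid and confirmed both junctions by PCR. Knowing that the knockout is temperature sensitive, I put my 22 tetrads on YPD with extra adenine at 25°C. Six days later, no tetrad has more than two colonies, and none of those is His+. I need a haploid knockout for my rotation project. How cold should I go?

Change your plates first. Even at a true 25°C, W303 hof1Δ spores die on YPD, and adenine won't save them. Going colder rescues only some, whereas most will grow at 25°C on synthetic glucose medium.

For a litre, use 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and a complete supplement mix covering adenine, histidine, leucine, tryptophan and uracil. Leave the histidine in, because you want the wild-type sisters for comparison. Digest normally, dissect straight onto this agar, and give it four to seven days at 25°C or just under. Avoid 30°C, where the spores fail even on these plates.

Next, replica plate to synthetic medium lacking histidine, also at 25°C. Your His+ count divided by your His− count should approach one, with the His+ colonies being smaller.

Don't go back to YPD afterwards, since it harms established mutants too. Patches, matings and cultures for freezing all belong on synthetic medium. Freeze several of the ordinary small segregants soon, as a surprisingly vigorous one may carry a suppressor.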